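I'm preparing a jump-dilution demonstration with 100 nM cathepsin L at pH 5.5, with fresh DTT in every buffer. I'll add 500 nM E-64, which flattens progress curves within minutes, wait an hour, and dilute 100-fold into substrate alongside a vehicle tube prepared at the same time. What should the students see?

Oxidation of the active-site cysteine is the common fear, but your fresh DTT covers that. More interesting is the single, fairly early reading, because anything slower than the deadline gets scored as absent. An enzyme injected into mouse brain ventricles can seem to have missed the neurons on day one, yet show up in them on day two.

For that to mislead you, permanence would have to lag well behind inhibition. It can with mild Michael acceptors, which may suppress cathepsin L in 30 minutes but need hours to become irreversible. Those require 1- and 12-hour preincubations with equally aged controls.

E-64, however, is an epoxide that alkylates this cysteine so promptly and permanently that it is the standard active-site titrant. An hour at fivefold excess is ample. Run the demonstration as written, and expect a nearly flat trace beside a steadily rising control.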